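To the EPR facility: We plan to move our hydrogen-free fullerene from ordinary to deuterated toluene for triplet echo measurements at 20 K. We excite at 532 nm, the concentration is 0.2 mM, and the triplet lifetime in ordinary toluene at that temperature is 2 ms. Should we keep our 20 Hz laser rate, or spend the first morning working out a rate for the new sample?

You would be carrying a timing over into new surroundings, and surroundings can supply part of an excited state's decay. That matters when the molecule's own decay is slow enough for them to compete. For a triplet decaying at only a few per second, deuterating the glass can remove roughly 1 s⁻¹ and lengthen the lifetime by about a third, even with no hydrogen on the chromophore.

Your triplet, however, decays at 500 s⁻¹. Subtracting a term of that size changes its lifetime by well under 1%, and your flashes are 25 lifetimes apart. Keep 20 Hz and spend the morning collecting echoes.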